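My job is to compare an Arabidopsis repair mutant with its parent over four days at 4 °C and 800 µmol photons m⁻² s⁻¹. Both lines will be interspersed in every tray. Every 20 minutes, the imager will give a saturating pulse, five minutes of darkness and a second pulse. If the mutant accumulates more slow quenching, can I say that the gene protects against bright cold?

Variation between runs is the obvious objection, but both lines share every tray. What bothers me more is that taking a reading means repeatedly interfering with the process being read. Living systems respond to such interference, often while appearing healthy, so the control is disturbed too. Fluorescent probes for a membrane lipid do this in animal cells: they tie up the lipid and scatter a recycling compartment, although cargo still leaves at its normal rate.

Here the interference is six flashes and fifteen dark minutes an hour. Flashes may cause damage that cold leaves are slow to mend, possibly inflating slow quenching, and a repair mutant might suffer more than its parent. I could end up crediting the gene with cold protection when it really helps plants withstand my imager.

So I could not make the claim from this design. Measuring chilled Arabidopsis more often than hourly can inhibit it substantially, however few photons are added, though the threshold is poorly established. I'll run the sequence every 60 minutes and cut the darkness to two minutes, which allows most fast relaxation with less risk of stress. Some plants of each line will get only predawn readings. If either line has lower Fv/Fm under hourly measurement, I'll space the readings further apart.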